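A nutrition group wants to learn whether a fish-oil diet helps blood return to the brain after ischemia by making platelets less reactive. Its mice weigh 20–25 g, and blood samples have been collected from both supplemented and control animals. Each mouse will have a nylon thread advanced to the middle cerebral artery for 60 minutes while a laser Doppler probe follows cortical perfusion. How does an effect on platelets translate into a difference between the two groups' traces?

Ordinarily one would insert bare nylon and subtract the group means, but that difference can be tiny even when the diet works. A simple model shows why.

1. Define flow as F = 100 × signal / preocclusion baseline.
2. Removing the thread ends the mechanical blockage. If the remaining losses are roughly additive, control flow is F = 100 − T − N, where T is the loss from thrombosis and N covers other causes.
3. A diet that prevents a fraction e of the thrombotic loss gives F = 100 − (1 − e)T − N. The group difference is therefore eT.
4. Bare nylon can allow F to reach about 80, so T is at most about 20. Halving it gains no more than 10 points, which variation between animals can obscure.
5. To enlarge eT, enlarge T. A coat of platelet-activating collagen can bring control flow down to around 40 or slightly lower. If that extra loss is thrombotic, halving T now gains some 20–30 points.

This reasoning determines the preparation. Cut 6-0 nylon to about 20 mm, and finish heat-blunting, marking and disinfecting it. Apply 1 mg/ml fibrillar aggregometry collagen by repeated dips, and dry it in air. Calibrate on a microbalance using load = dry mass gained / number of threads, and fix the routine at about 5 µg each. Check diameters again, keep the threads dry and withhold heparin.

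Step 5 needs testing locally, because the evidence is sparse and cerebral thrombi have not been demonstrated directly. In control-fed mice, compare coated and bare threads of the same diameter. Require F below 20, withdraw at 60 minutes, and look for a deficit lasting another 60. Size the diet experiment from that variance. Exclude failed occlusions and perforations, but keep poor reflow, which may reflect the very T you need. Finally, see whether any gain agrees with neurological scores and swelling-corrected infarct volume at 48 hours.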